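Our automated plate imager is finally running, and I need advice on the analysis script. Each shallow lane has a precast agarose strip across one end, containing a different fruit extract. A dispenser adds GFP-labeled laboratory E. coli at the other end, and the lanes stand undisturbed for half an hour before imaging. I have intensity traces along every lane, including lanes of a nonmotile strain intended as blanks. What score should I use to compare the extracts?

Make your blanks from swimming cells facing extract-free strips. Subtract background, scale every trace to its distant plateau, and score each extract as its trace divided by that blank, matching imaging time and distance from the gel.

The nonmotile traces may start near zero before leveling off. Dispensing probably leaves a still, cell-free layer against the strip, which only swimmers cross quickly, so those blanks could turn inactive extracts into hits. This is untested in your lanes, so check for a dark band immediately after dispensing nonmotile cells beside a plain strip.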